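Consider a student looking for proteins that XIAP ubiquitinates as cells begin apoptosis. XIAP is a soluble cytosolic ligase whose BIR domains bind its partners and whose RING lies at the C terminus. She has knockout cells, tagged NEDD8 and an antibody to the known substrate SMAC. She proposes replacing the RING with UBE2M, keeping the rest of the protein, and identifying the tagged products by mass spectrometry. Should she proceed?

Yes, she should. Keeping everything but the RING becomes a concern with multipass membrane ligases, where the fusion can be expressed yet barely label anything. Those call for testing short cytosolic fragments from the outset. XIAP has no membrane region, so that reason for a truncation panel is absent, and her design retains the domains that bind substrates. She should build it as proposed, run the routine checks of expression, total conjugates and SMAC modification against unfused XIAP, and move on to purification.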